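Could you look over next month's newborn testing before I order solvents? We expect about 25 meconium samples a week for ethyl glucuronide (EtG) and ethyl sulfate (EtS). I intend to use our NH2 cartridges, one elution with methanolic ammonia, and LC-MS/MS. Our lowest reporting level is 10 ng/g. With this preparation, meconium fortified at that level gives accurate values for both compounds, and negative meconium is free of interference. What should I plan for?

Meconium carries impurities that methanolic ammonia can bring off an NH2 cartridge along with both analytes. When they interfere, the remedy is to collect EtS with ammonia in acetonitrile, wash with 1% methanolic formic acid, and collect EtG with 3%. Your negatives are already clean, though, and your 10 ng/g spikes are accurate. Because both checks are in meconium itself, extra fractions would have nothing to fix. Keep your usual calibrators and controls in each weekly batch, order the same solvents, and go ahead with your single elution.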